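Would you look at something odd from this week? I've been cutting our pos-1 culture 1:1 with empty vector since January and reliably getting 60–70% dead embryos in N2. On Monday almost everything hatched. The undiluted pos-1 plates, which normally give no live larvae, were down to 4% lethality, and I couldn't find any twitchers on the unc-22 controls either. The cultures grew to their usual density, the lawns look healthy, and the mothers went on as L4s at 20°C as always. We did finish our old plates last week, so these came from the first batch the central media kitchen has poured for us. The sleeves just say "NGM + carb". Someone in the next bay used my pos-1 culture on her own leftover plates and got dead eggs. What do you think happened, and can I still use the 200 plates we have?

The new plates almost certainly lack IPTG, or have far too little. Two different clones failed when the batch changed, your culture worked on someone else's plates, and the label mentions only carb. Ask the kitchen what went in, including whether any IPTG was added before autoclaving.

You can very likely rescue all 200:

1. Add IPTG to 1 mM final. For a plate holding 10 ml of agar, spread 100 µl of sterile 100 mM stock, scaling to the kitchen's actual pour volume.
2. Let the plates dry and leave them overnight for it to diffuse. Treat only what you need each week.
3. Seed as usual and allow a day at room temperature for induction.
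4. Test a few first with unc-22, undiluted pos-1 and your 1:1 mix, alongside untreated plates and, if you can borrow one, a known good plate.

The mix is your most sensitive check, so go ahead once it returns to about 60 to 70% lethality. If supplemented plates still fail, pour a fresh batch and go through the recipe with the kitchen.

Discard Monday's results and restart with fresh L4s. For future orders, ask for 1 mM IPTG added after the agar cools to about 55°C, with that and the pour date written on each sleeve.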